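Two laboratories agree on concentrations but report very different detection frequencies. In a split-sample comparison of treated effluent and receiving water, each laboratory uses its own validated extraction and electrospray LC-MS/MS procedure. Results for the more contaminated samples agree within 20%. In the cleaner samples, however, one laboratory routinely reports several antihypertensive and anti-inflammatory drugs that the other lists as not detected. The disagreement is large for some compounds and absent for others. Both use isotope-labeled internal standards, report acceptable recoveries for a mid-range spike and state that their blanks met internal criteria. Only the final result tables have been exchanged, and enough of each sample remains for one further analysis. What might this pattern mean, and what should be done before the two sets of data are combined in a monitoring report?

The likeliest explanation is that the laboratories have different effective detection limits or reporting rules for the affected compounds. Agreement at high concentrations and acceptable mid-range recoveries say little about performance near those limits, so neither laboratory can yet be assumed right.

There are three main possibilities, in order of likelihood:

- One method is more sensitive, or "not detected" means different things. Concentration factor, ionization polarity and mobile phase all affect compounds differently. If the antihypertensives are sartans, ammonium fluoride can give about ten times the positive-mode signal of formic acid on a Jet Stream source, though other sources may differ. Labeled standards correct for suppression and losses but cannot restore lost signal. Here, the disputed results should fall below the other laboratory's limit in matrix.
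- The detecting laboratory has contamination or carryover, which blanks can contain while still passing. Look for similar concentrations across unrelated samples, or detections following strong ones. Unlabeled drug in the internal standard can also contribute. Remove the source or raise the reporting limit.
- An interference is being counted as the drug. Check retention times and ion ratios, and confirm with different chromatography or high-resolution MS, especially for ibuprofen, which lacks a strong second transition.

Before using the remaining sample, exchange compound-specific limits and their derivation, mobile phase and source details, numerical blank results, injection sequences, internal standard areas and disputed chromatograms. The quickest test is to censor both datasets at the higher limit for each compound. If the disagreement disappears, they are comparable at that threshold, although the lower detections remain unconfirmed.

If it persists, or those detections matter, first send both laboratories blind blanks and fresh receiving water, unspiked and spiked near the disputed concentrations. Then use the retained samples for one confirmatory analysis by the method shown to be sensitive and clean, or at a third laboratory.

In the report, calculate pooled detection frequencies at a common threshold for each compound and list confirmed lower detections separately. Give non-detects as less than the stated limit, without substituting zero or half the limit, and keep unresolved compounds separate by laboratory.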